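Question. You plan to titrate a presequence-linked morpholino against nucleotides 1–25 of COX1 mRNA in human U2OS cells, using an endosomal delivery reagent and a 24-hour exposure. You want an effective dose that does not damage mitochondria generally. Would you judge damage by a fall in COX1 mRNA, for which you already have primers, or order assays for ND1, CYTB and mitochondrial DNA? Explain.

Model answer. The first option uses the reagent's own target as a sign of health. That assumes that obstructing a message leaves its quantity alone, yet an RNA's abundance can depend on its being used. Successful treatment may then resemble injury. Here, effective doses could be rejected as toxic, leaving one too weak to silence anything.

In human cells, a non-cleaving morpholino that blocks COX1 can quickly remove much of that mRNA while sparing the others. Impaired translation is only the proposed cause, and results with ribosome inhibitors vary among labs, so the response must be measured locally.

Order the new assays. Titrate from about 2 µM, and judge efficacy by labeling new mitochondrial proteins under emetine. Measure all three transcripts against a nuclear reference. Accept a dose that selectively stops COX1 synthesis and preserves ND1, CYTB and DNA copy number, even if COX1 mRNA falls steeply.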